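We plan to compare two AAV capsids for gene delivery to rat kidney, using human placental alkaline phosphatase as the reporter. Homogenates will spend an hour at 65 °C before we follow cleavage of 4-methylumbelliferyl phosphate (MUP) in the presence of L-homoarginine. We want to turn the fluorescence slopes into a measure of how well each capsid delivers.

Fluorescence rises whenever MUP is cleaved, whatever cleaves it. A treated sample's slope is therefore S = B + T + R, where B comes from the reagents, T from tissue activity that survives suppression, and R from the reporter. Subtracting a buffer blank leaves T + R, which measures delivery only if T is negligible.

That condition fails in male C57BL/6 mouse kidney, which reads high without vector despite heat and L-homoarginine. Whether rats share this background is unsettled, so begin with kidney and liver from about three untreated rats, at 30 µg protein per well, beside a blank and placental phosphatase standards. If kidney is as low as liver and the blank, handle it like any other organ.

Vehicle kidney has R = 0 and so estimates B + T, which another organ cannot do for kidney. Run it alongside both capsid groups. Because T may vary between animals, an excess also needs independent support. If control kidneys read high, credit a capsid with delivery only when its kidneys exceed them and staining or reporter mRNA agrees.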